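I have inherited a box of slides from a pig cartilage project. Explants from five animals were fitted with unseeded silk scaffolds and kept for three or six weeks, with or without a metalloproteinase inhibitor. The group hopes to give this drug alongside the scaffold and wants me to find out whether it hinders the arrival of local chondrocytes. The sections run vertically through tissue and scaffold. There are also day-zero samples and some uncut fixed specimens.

Most people would count scaffold cells and call any drop a side effect. But where would the control cells be coming from? Cartilage frays at its articular face during long culture, which seems to set chondrocytes loose. A drug that curbs matrix breakdown might cut that supply without impairing movement at all. So I need the state of the surface next to every count.

I'll have someone mask the labels, and I'll use the day-zero samples to learn what preparation damage looks like. Then I'll follow each surface from end to end. Smooth earns 0, loss of the lamina splendens earns 1, moderate superficial erosion earns 2, and total surface loss earns 3. I mustn't be reassured by rich proteoglycan or collagen II staining, which can survive delamination.

Before changing slides, I'll count cells on the silk, keeping the number as well as its category: 0 for bare, 1 for one to four, 2 for five to nineteen and 3 for a continuous sheet. Cartilage outgrowth and cells deep in the silk get their own columns. An empty center might only mean tight pores.

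Each explant becomes one point on my plots of erosion and colonization, split by drug and week. I'll give the group the raw contrast, since surface preservation is part of the drug's effect, and a contrast at comparable erosion and time.

If treated explants are smoother and less colonized, I'll report probable protection. If the better-colonized group is no more eroded, a real recruitment difference becomes more plausible, though proliferation might explain it. If the grades hardly overlap, I'll say I can't disentangle attraction from release.

The uncut specimens can go for scanning electron microscopy to look for lifting layers and exiting cells. I also want collagen I staining, in case the settlers have become fibroblast-like.

Others' findings conflict, and the matched contrast is only a suggested check. I need to see whether the association exists in these five pigs.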